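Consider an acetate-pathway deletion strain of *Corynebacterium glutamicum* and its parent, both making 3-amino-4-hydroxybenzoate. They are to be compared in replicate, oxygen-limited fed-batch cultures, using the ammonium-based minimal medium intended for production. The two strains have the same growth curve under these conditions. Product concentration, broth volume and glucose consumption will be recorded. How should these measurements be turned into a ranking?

Begin with how product accumulates. If X is total biomass and q is the production rate per unit biomass, the amount formed is P = ∫qX dt. A strain can therefore differ from its parent through q, through X, or through both.

Ranking needs extra care when the medium holds back X in only one strain. This happens with an oxygen-limited Δldh producer in urea-free CGXII, which grows poorly despite making more product. Urea improves its growth, so its low biomass is not a fixed cost of the deletion.

Here, X follows the same curve for both strains in the production medium itself. The integral ∫X dt is equal, and the ratio of their product amounts equals the ratio of their biomass-weighted average q. There is no growth deficit to misread or repair.

Keep volume, agitation, aeration and feeding policy matched. At a common endpoint, measure titre and calculate yield as product formed divided by glucose consumed, allowing for feed and samples. Compare the differences with replicate scatter, and rank the strains on titre and yield in the medium as planned.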